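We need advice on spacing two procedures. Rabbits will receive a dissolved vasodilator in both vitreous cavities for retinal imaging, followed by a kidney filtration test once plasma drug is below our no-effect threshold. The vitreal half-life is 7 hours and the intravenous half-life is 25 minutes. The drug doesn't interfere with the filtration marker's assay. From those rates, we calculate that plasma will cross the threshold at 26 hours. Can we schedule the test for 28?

Assay interference would be most people's first question, and you have excluded it. What remains is that your timetable counts everything gone from a reservoir as already delivered. If it pauses somewhere in between, the receiving pool gets less at first and more later, so it is still being supplied when you expect it to be nearly empty.

Between vitreous and blood, such a pause can last nearly as long as vitreal elimination itself. An intermediate compartment is the probable explanation, though no tissue has been identified. A quickly cleared molecule may then peak at 10–24 hours rather than 2, and second-day concentrations can be two to three times the direct prediction. Your two-hour margin wouldn't cover that, and you could mistake ongoing vasodilation for a lasting change in kidney function. Other labs' results vary, and early peaks also occur, so this needs measuring for your compound.

Before fixing the interval, rerun the calculation with and without a transit compartment, trying exit rates of one-third, one and three times the vitreal rate. Remember to sum the dose over both eyes. Then sample a few dosed rabbits at 0.5, 1, 2, 4, 7, 14, 21, 28 and 42 hours. Estimate the transit rate from those concentrations while keeping the vitreal and intravenous rates as measured. Schedule the kidney test after the supported curve falls below threshold, and confirm with a plasma sample as the test begins.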